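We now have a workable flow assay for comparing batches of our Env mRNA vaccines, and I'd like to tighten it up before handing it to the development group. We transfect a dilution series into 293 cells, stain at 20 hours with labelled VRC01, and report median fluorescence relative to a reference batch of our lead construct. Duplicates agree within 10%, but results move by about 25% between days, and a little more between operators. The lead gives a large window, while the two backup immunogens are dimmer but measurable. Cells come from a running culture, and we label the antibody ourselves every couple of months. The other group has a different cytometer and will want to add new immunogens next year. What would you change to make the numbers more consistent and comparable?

I'd start with the cells, the likeliest source of daily drift. Make a large bank, thaw on a fixed schedule, and specify passage range, seeding density and confluence. Thaw-and-use vials are even easier to transfer. For operator differences, fix the complexing time, mixing method and harvest window, and share a gating template.

Next, report relative potency from parallel dose-response curves, which usually cancels more variation than a fluorescence ratio. Run about eight twofold dilutions in duplicate, with the reference and an independent control batch on every plate, both from single-use aliquots at minus 80°C. Averaging three independent runs should cut random error by about 40%.

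Have one large antibody lot labelled, use it at saturation, and bridge replacement lots side by side.

Give each immunogen its own reference batch. VRC01 signal depends on affinity and epitope exposure as well as expression, so the dimmer backups aren't necessarily less potent. PE would widen their window. A well-expressed Env can stain poorly even if VRC01 neutralizes its virus, so check dim new immunogens with 2G12 or PGT121, which bind outside the CD4 binding site, and switch antibody if needed. Comparing expression across constructs is best done with a shared tag on research versions.

For the handover, calibrate both cytometers with MESF beads matching your fluorophore, then have both groups test blinded samples at 50, 100 and 150% of reference over three days, with acceptance limits agreed beforehand.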